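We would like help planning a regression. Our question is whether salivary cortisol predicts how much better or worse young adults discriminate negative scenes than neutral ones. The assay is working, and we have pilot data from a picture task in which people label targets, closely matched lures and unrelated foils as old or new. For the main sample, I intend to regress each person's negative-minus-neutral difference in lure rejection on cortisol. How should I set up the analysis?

Change the outcome first, because it could determine the sign of your slope. Lure rejections include trials on which people detected a change and trials on which they failed to retrieve the original. If cortisol goes with poorer retrieval, your model could report that as sharper discrimination. The pilot answers cannot be sorted into these two kinds afterward.

1. Run the main sample with three choices: "old" for an identical scene, "similar" for one resembling a studied scene and "new" for a completely new one. Script the instructions, as interpretations of "similar" vary.
2. Include both negative and neutral foils, giving each category a baseline.
3. Calculate P(similar | lure) − P(similar | foil) for each person and category. Compare the categories within participants, then regress the negative-minus-neutral difference on cortisol.
4. Analyze recognition, P(old | target) − P(old | foil), as its own outcome.
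5. Keep P(new | lure) − P(new | target) as a link to older work only. It can favor the opposite category, and it will probably be much lower than in your pilot.
6. Examine all the response proportions. Where lures lose "similar" answers, a shift to "old" suggests confusion and a shift to "new" suggests retrieval failure. If targets often attract "similar," people may be using it to mean "unsure."
7. Have independent raters score valence and arousal for every scene, including foils so that you can still correct for bias. Within each category, compare high- and low-arousal halves matched on valence. Arousal may raise "similar" answers and account for an apparent effect of negativity.

Support for this scoring comes from young adults tested immediately after viewing pictures for a few seconds, and an emotional advantage may be absent at a second or less. It establishes nothing about cortisol itself. Pilot the revised task at your own timing and inspect the response table before collecting saliva.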